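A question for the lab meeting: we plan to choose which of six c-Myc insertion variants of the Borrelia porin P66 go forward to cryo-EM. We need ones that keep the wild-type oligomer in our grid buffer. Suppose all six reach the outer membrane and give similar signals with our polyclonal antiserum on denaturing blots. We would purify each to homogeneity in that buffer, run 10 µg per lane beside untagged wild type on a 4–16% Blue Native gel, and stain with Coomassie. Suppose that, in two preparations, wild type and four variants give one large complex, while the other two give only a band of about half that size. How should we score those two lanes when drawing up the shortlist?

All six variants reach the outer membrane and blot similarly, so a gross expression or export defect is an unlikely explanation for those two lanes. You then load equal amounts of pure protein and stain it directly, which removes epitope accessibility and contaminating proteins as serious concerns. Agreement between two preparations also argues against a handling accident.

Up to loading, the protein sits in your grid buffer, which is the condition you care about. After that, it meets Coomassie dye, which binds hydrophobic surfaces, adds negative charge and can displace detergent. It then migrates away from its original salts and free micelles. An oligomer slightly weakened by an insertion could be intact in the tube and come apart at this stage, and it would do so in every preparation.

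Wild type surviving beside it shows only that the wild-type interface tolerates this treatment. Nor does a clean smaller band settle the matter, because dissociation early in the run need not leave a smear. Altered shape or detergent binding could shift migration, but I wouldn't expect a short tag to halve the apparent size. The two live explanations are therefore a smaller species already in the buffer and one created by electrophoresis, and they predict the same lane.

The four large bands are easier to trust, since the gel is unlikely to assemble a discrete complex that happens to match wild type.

Would choosing between those two explanations change the shortlist? If the smaller species is already present in the buffer, the variants fail your requirement outright. If it appears during the run, their complexes fall apart under treatment that wild type and four other insertions withstand. That makes them the more fragile candidates, and a fragile complex is a poorer bet for blotting and freezing on a grid. Either way they rank below the other four, and nothing in your plan depends on those particular insertion sites.

Nor is there room for a substantial intact population sitting unseen in those lanes. Coomassie stains the protein itself, and the same 10 µg load shows the large complex plainly in the neighboring lanes.

I would score the two as not maintaining the full-size oligomer under these conditions, leave them off the shortlist, and take the other four forward to cryo-EM with no further testing. I am confident in that selection. The gel doesn't give the smaller species' exact subunit count or say how those variants assemble in the outer membrane, but you need neither to choose.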